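Half an hour after a mouse receives the antioxidant tempol, a marker of protein damage is down in its inflamed skin. By the next day it is back, possibly because inflammation replaces the damaged proteins once the drug clears. Next-day sampling thus misses a real action. Any contrast that is open only briefly can vanish before a convenient collection time.

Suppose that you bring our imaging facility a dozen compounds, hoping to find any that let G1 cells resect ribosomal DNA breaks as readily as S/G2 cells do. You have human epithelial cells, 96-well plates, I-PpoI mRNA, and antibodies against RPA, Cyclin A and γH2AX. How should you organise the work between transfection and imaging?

Your screen also starts a process and then freezes it, so it depends on catching a contrast while it lasts. Transfection corresponds to the injection, and the RPA gap between stages to the drop in the marker. This gap, though, closes as the lagging group gains signal, so bright staining is a poor guide to timing. In late plates, even vehicle-treated G1 cells can be positive, masking true hits.

For two hours after I-PpoI transfection, resection is almost wholly an S/G2 event. G1 cells begin at around four hours, possibly because repeated cutting makes breaks persistent. We advise a vehicle pilot fixed at 0, 1, 2, 4 and 6 hours. Screen at two hours, provided that both stages show comparable γH2AX and S/G2 RPA exceeds an inactive nuclease control. Treat effects on late G1 signal as another question.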